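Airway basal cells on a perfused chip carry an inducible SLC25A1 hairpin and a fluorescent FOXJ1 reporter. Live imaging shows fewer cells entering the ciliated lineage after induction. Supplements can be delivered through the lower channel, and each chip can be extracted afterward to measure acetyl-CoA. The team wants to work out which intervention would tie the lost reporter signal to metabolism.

An extract reports citrate-derived plus acetate-derived acetyl-CoA, along with everything else. Reporter activation appears to depend on the first term, although separate pools remain an inference. Raising the sum therefore need not help. Indeed, ACSS2 raises it, yet with acetate you should expect even fewer ciliated cells.

It follows that you should replenish the depleted term. Express SLC13A5 so that citrate can enter, perfuse chips with or without citrate, and confirm its intracellular increase. Judge the outcome by reporter activation and mature cilia, expecting partial recovery only where citrate is supplied.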